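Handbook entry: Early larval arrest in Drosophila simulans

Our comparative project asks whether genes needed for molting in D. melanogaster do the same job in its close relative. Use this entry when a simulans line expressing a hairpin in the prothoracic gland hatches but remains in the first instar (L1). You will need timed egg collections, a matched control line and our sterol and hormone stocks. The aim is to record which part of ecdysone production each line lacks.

1. Feed knockdown and control larvae vehicle, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone in replicate vials. Add 5β-ketodiol and 5β-ketotriol if available, because they resolve the later steps.

2. Include a melanogaster npc1a knockdown, starting at 40 µg cholesterol per ml of food. Its return to normal development shows what correcting a supply defect looks like.

3. Record body size and the percentages in L1, L2 and L3 just before controls pupariate. This is day 5 at 25°C in melanogaster, so check your own timing. **Never score simply "molted or not."** RNAi leaves some enzyme activity, and extra substrate can carry most larvae through one molt even when the whole pathway is weak. Beating vehicle at L2 therefore locates nothing.

4. Using L3 fractions, calculate (precursor − vehicle)/(ecdysone − vehicle). Ecdysone shows how much recovery is possible, so values near one mean full rescue. No cutoff is validated, so judge against replicate variation. If ecdysone yields few L3, fix that first.

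5. Keep the cholesterol vials to see whether development completes, then read the series. Essentially normal development on cholesterol suggests faulty uptake or trafficking. A jump from poor to full rescue brackets the last limiting step, though earlier steps may also be weak. Progressive improvement suggests a pathway-wide reduction. Without late intermediates, full rescue by hormone alone cannot separate that from a block after 7-dehydrocholesterol.

6. Measure nvd, spok, sro, phm, dib and sad transcripts in dissected ring glands, since a small gland alone lowers whole-body values. Where the stocks exist, obtain L3 glands by delaying RNAi until L2 with temperature-sensitive Gal80. Raised npc1a expression or higher titers after cholesterol feeding cannot establish a transport defect, because both also accompany low enzyme expression.

These patterns rest on a few melanogaster knockdowns, and dose, uptake or stability could contribute to a gradient. Keep assignments provisional until expression agrees. Lines arresting later need a later endpoint.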